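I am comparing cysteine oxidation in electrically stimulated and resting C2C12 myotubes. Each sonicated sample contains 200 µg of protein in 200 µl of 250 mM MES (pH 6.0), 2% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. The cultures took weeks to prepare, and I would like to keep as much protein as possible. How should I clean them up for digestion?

Your pH of 6.0 falls below what SP3 bead protocols usually recommend, but you should keep it. Ethanol deposits denatured protein on carboxylate magnetic beads despite their shared negative charge, so expect to lose only around a tenth or less during binding, even with N-ethylmaleimide present. High native solubility does not prevent this. Stir 40 µl of beads (50 µg/µl) straight into one sample, shake with 400 µl of absolute ethanol for five minutes, separate, and give two 80% ethanol rinses. Confirm by gel that little remains in the supernatant, then process the rest.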